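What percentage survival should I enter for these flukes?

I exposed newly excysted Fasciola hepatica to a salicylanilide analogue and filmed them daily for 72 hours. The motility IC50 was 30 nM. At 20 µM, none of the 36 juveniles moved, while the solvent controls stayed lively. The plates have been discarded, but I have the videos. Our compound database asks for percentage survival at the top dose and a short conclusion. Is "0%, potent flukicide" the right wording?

Entering 0% would count every paralysed fluke as a dead one. Completely motionless juveniles can stay alive for days, even at about a thousand times the motility IC50, so neither your potency nor your total loss of movement estimates killing.

Enter this instead: "Survival not determined. At 20 µM, 0 of 36 were moving at 72 hours. The compound inhibits motility, with a motility IC50 of 30 nM."

More videos cannot settle survival. Run fresh plates and, straight after the last recording, wash the juveniles three times in phosphate-buffered saline at 37°C. Stain with 0.5 µg/mL fluorescein diacetate and 4 µg/mL propidium iodide for 20 minutes at 37°C in the dark, then image both channels. Green alone means viable and red alone means dead. List ambiguous individuals separately. Solvent controls should be green, and a susceptible strain given 40 µM triclabendazole for 72 hours should be red.

Viability is 100 × viable / examined. Evidence on how often immobilised flukes survive is thin, so only your own staining can supply that figure.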